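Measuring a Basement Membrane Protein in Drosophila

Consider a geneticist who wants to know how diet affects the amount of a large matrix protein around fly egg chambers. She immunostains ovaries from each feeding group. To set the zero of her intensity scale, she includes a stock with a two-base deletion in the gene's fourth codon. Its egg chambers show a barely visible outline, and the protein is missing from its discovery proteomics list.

A genetic blank must contain none of the target, and this stock has not been shown to qualify. A message with a very early frameshift can avoid nonsense-mediated decay and yield protein, probably by initiation farther downstream. Output may approach a tenth of normal even when many out-of-frame ATGs come first. Discovery proteomics can overlook that amount, because peptide identifications do not fall in proportion to abundance. Subtracting the outline could therefore remove real signal from every feeding group.

The blank is tested in six steps, of which the fifth is decisive.

1. Assay the stock's mRNA by qRT-PCR. An undiminished level leaves translation plausible. Ribosome association adds support but does not identify the frame being read.
2. Locate the next in-frame ATG and list the epitopes and domains beyond it. Allow 0.11 kDa per lost codon, remembering that a large protein may show no visible shift.
3. Try additional antibodies, and ask whether their signal follows the basement membrane.
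4. Generate a separate stock lacking the whole gene. Confirm that it has no transcript and no unintended rearrangement at the locus.
5. Stain wild-type, frameshift and null ovaries in one batch, and overexpose the stages that are normally brightest. An outline found in the frameshift stock but missing from the null indicates protein.
6. Measure unsaturated mean intensities for wild type (W), frameshift (M) and null (N). The residual fraction is (M − N)/(W − N). The original stock is an acceptable blank if M and N are indistinguishable across replicates.

Where no null is available, background should come from ovaries stained without primary antibody, with any excess in the mutant reported as possible residual protein. The one-tenth estimate derives from one protein in mammals. A fly gene may leak more or not at all, which the comparison above will reveal.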